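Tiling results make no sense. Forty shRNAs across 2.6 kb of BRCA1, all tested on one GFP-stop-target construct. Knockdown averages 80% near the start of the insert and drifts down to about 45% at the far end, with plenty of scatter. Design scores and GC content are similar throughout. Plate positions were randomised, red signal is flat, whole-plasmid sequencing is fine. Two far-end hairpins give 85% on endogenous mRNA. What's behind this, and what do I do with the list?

This is most likely a position effect in the reporter. Long inserts behind GFP can understate knockdown, especially at distant sites, and your two far-end hairpins giving 85% on endogenous mRNA are good evidence of that.

The mechanism is uncertain. Cleavage far downstream may leave a GFP-coding fragment that is translated for a while before it decays, or the long RNA may fold differently. BRCA1 coding sequence is also AT-rich, so premature polyadenylation or cryptic splicing could yield transcripts that make GFP but lack the distant sites. Plasmid sequencing would reveal none of these, but 3' RACE on cells given only the reporter can check for shortened transcripts.

Don't rank the list on raw knockdown or reject any hairpin on this reporter alone. The trend is too scattered for a numerical correction, though hairpins that beat their neighbours are sensible ones to retest first.

If you just need a few good hairpins, keep the two you've validated and test another six to eight on endogenous BRCA1 by qPCR, confirming the best by western. Harvest early, because BRCA1 loss slows growth and selects for escapers.

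If you need all forty compared fairly, split the insert into overlapping pieces of about 400–650 bp, each cloned directly after the GFP stop codon. Test each hairpin on its own fragment, with empty-vector and non-targeting controls for each, since baseline brightness can differ. Run hairpins in the overlaps on both constructs, and treat differences smaller than that disagreement as ties. Confirm finalists on endogenous BRCA1.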